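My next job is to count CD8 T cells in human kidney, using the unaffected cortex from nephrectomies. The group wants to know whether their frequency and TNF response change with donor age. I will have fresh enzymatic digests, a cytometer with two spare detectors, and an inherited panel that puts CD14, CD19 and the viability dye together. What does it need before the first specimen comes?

That shared channel assumes that no T cell I want carries CD14. In human liver the assumption fails: a donor-dependent share of single CD8 T cells is CD14-positive, and dumping them removes strong cytokine producers. Such cells also turn up in skin, spleen and lymph nodes. Even for liver, their frequency differs from lab to lab, and none of this tells me how many kidney holds or what they make. I need to look.

I will move CD14 to a spare detector and leave HLA-DR, CD36, TLR2 and TLR4 out of the dump, since the liver cells are enriched for those too. After Fc blocking, my gates will be live cells, strict singlets, lymphocyte scatter and CD45+CD3+CD8+, with CD4, CD19 and CD56 excluded. A tube stained with everything except CD14 will place the boundary.

For the first few kidneys, I will work out CD8 frequency and TNF positivity twice from each file, keeping and then dropping the CD14-positive events. That shows what the inherited panel would cost. For the age comparison, I am counting single CD8 T cells whatever their CD14 staining.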